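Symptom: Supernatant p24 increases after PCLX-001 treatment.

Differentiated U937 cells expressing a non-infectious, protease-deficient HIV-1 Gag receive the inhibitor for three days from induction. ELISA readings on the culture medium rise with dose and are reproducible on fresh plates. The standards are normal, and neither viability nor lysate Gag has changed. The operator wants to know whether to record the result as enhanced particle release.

Cause: Such readings can arise when Gag lacking myristate fails to assemble but still leaves the cell, apparently in soluble form. The ELISA adds this antigen to whatever is in particles. Expect that the total may reach about three times vehicle even with no detectable particles. That size is a rough guide from one engineered line, and the exit route is unknown.

Action: Measure pelleted Gag before drawing a conclusion, since repeating the ELISA or normalizing to lysate preserves the error.

1. Confirm that the dose lowers clickable myristate incorporation without toxicity.
2. Clarify medium at 3,000 g for 10 minutes and retain a sample for "total supernatant p24".
3. Centrifuge the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C, and blot equal fractions of the pellets.
4. Calculate treated/vehicle for total, pelleted and cellular Gag.

Interpretation: If these go up, go down and stay level, respectively, record blocked assembly with probable soluble release. Verify a blank pellet by spiking treated medium with vehicle supernatant, and confirm soluble Gag by testing the layer above the cushion.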